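Until you have waited long enough, slowness and failure look the same. Grow mouse marrow progenitors into immune cells called dendritic cells, and one kind delivers within a week. Another seems barren at that harvest, yet peaks in week three, probably because it has more stages to cross.

Or fish for sugar-binding proteins displayed on bacterial viruses. Each round of capture may enrich them only modestly, so the customary three rounds miss rare binders that eight could recover. Both stopping points were chosen for quicker material.

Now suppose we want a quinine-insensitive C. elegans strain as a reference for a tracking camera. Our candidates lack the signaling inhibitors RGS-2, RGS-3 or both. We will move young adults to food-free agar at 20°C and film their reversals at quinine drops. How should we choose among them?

We are selecting for an absent response, so any deadline may hand us a strain that is merely late. Minutes off food correspond to days in culture or rounds of capture, and our reference could start responding halfway through filming.

These worms add something neither example predicts: they overshoot. Single mutants avoid quinine poorly at 10 minutes, but are hypersensitive to dilute quinine by 30. The double mutant needs 45 to 60 minutes to make that switch.

So test every candidate at 10, 30, 45 and 60 minutes, using separate animals, with buffer, 1 mM and 10 mM quinine. Include wild type each time, since its avoidance declines. Then specify your reference by strain, dose and time off food together.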